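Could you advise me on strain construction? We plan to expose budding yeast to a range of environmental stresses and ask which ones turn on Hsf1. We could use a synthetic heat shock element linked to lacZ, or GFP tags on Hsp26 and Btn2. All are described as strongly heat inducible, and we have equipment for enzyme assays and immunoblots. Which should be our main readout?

Build both kinds, because sensitivity to heat doesn't establish sensitivity to anything else. The synthetic reporter may reveal peroxide but little starvation response, and the tagged proteins may reveal starvation but little peroxide response. Making either confirm the other risks losing both.

Set up a grid of every reporter against every stress, sampling several doses and times. Fill it with stressed-to-mock signal ratios, then choose the consistent responders for each stress. A single responder justifies follow-up. Not every group sees the same pattern, so check it against your grid before committing.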